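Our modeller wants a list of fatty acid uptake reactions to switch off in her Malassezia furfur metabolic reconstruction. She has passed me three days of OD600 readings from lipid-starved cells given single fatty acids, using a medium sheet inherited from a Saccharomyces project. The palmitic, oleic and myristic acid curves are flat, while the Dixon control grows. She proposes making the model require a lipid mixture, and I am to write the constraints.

Before deleting anything, I need to know the detergent on that sheet. Growth in Dixon shows that the cells were alive, and palmitic acid ought to feed them. If the carrier was Brij-58, these curves cannot constrain uptake. It works for Saccharomyces synthase mutants, yet leaves starved M. furfur unable to grow on either palmitic or oleic acid. Faint growth in older Brij protocols is no reassurance, since residual lipid could explain it.

In that case I will request new curves. The inoculum should spend three days at 33°C without lipid or detergent, then be diluted tenfold into minimal medium containing 1 mM fatty acid and 1% Tergitol NP-40, a different product from Nonidet P-40. We will follow OD600 for 72 hours and subtract each supplement's cell-free blank. Because the evidence rests on one strain per species, we should run both carriers with and without palmitic acid.

I will write constraints once Tergitol alone stays flat and palmitic and oleic acids give comparable growth. Even then, poor growth on free myristic acid would not justify removing myristate metabolism, since that chain reportedly works when supplied as a phospholipid.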